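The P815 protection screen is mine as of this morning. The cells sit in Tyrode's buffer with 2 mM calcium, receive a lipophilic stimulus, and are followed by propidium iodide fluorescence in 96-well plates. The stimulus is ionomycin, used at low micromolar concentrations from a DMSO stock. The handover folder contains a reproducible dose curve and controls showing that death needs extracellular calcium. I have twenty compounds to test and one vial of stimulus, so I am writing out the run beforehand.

These traces arise because ionomycin carries calcium into cells, and sustained overload eventually makes their membranes permeable to the dye. Fluorescence climbs as the dye binds nucleic acids.

I would be wary of this buffer if the stimulus were farnesyl pyrophosphate. That lipid also needs calcium to kill, yet can precipitate in its presence. To economize on it, I would expose cells in calcium-free saline for 10 minutes and then bring CaCl₂ to 2 mM.

But this vial holds ionomycin. It has no pyrophosphate group, and its calcium complex is the working form that crosses membranes. At these concentrations it is routinely used in calcium-containing buffer. There is no loss to calcium precipitation for me to prevent, so I'll run the assay the ordinary way.

1. I'll wash the cells and resuspend them in complete Tyrode's with 2.5 µg/mL propidium iodide.
2. I'll plate 100,000 cells in 80 µL per well, including the test compounds, and leave them for 20–30 minutes.
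3. I'll record baseline fluorescence near 531 nm excitation and 632 nm emission.
4. I'll start each well with 20 µL of freshly diluted 5× ionomycin in the same buffer, choosing the lowest reliable dose from the existing curve.
5. I'll mix, read immediately, and keep reading over the interval used for that curve.
6. I'll divide each trace by its baseline and compare it with the ionomycin-only wells.

DMSO must match across the plate. Vehicle wells will show background death, and compound-only wells will reveal any toxicity or fluorescence from the candidates. A few detergent-treated wells will give me the maximum signal. Before calling anything a hit, I'll repeat it and check that it isn't simply chelating the calcium in the buffer.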